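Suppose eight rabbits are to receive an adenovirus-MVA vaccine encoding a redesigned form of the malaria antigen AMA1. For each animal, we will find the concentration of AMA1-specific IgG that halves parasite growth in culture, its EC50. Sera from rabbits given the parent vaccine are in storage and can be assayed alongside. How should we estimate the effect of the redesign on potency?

Separate rabbit cohorts given the same vectored malaria vaccine can differ two- to threefold in EC50, even on retesting. Evidence is scant, and the cause is unknown. Write:

log EC50 = vaccine effect + study effect + animal variation.

Subtracting the stored group's mean from the new group's leaves the vaccine difference plus the study difference, inseparably mixed. Within one study, the study term cancels. Stored sera can therefore check the assay but cannot isolate the redesign's effect. Randomize one batch of rabbits between parent and redesign, assay them together, and exponentiate their difference in mean natural-log EC50 to obtain the ratio.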